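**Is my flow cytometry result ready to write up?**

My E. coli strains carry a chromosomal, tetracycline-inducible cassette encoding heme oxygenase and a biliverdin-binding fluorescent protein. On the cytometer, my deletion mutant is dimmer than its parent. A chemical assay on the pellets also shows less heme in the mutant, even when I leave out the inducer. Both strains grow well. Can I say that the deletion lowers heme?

**Best answer:** Not yet, because your uninduced cells still carry a heme-consuming sensor. Promoters leak, and a little oxygenase may disturb each genotype differently. Your chemistry could be accurately measuring altered cells, while the deletion alone actually raises heme.

Grow both strains without the cassette, alongside matched induced and uninduced cultures. Measure heme chemically per unit biomass in biological replicates, and calculate mutant/parent for each condition. Only the cassette-free ratio estimates the deletion's own effect. Until you have it, write "heme was lower in sensor-carrying mutant cells."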